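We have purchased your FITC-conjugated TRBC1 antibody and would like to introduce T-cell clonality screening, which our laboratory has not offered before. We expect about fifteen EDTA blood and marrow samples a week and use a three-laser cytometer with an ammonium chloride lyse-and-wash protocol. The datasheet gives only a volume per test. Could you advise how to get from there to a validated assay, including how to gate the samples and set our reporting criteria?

Start by titrating on normal blood, using five or six twofold dilutions from twice the datasheet volume. Include your CD3 antibody, since the two can interfere, and choose the best separation between TRBC1-positive and negative T cells. Combine with CD45, CD2, CD4, CD5, CD7, CD8, TCR gamma delta, a viability dye and ideally TRBC2.

Your lysis protocol is suitable. Stain about a million cells in 100 µL for 15 to 20 minutes in the dark, wash, and aim to acquire 20,000 T cells.

Gate live singlet CD3-positive lymphocytes and exclude gamma delta cells, which are naturally negative. Assess TRBC1 within CD4, CD8 and each distinct cluster defined by other markers, using residual normal T cells as the internal control. Common criteria for restriction are above 85% or below 15% positive, or above 85% of either isoform with dual staining. We suggest requiring at least 200 events. Surface CD3-negative populations need cytoplasmic staining or PCR.

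For validation, verify those limits on about 20 normal or reactive samples and 20 confirmed neoplasms, covering blood and marrow, against diagnosis and PCR. Add precision, a dilution series for sensitivity, and stability to 72 hours. At your workload, a partner laboratory will help you collect positives.

Report restricted, polytypic or indeterminate, with phenotype and population size. TRBC1 alone commonly produces spurious dim subsets, even in benign samples, so report these as indeterminate and resolve them with TRBC1 and TRBC2 in one tube, or PCR if clinically warranted. Small CD8 clones are common in healthy people, so agree wording for clones of uncertain significance before launch, reserving it for demonstrated restriction.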